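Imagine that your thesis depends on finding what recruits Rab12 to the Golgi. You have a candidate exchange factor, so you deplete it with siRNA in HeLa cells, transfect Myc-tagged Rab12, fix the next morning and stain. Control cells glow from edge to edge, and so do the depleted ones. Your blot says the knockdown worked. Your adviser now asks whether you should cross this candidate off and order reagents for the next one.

Keep it on your list. You couldn't see Golgi Rab12 in your control, so how could you have seen it go away? When you overexpress this protein, the spare molecules fill the cytosol and drown out the Golgi. Fixative ties them down, and no later detergent wash will untie them. Some of you want to move the tag. The N-terminus is wiser, because the other end gets prenylated, but you get the glow either way.

What you must change is the order. Let the cytosol out, and then fix. We use a little digitonin, because it punctures the cholesterol-rich cell surface and mostly leaves the organelles alone.

Here is the recipe. Your buffer is 110 millimolar potassium acetate, 20 millimolar HEPES at pH 7.2 and 2 millimolar magnesium acetate. Make it at normal and fivefold strength, and chill both. One day after transfection, gently wash your live cells twice in normal buffer. Give them digitonin in that buffer, at 40 micrograms per milliliter, for five minutes on ice. Wash once, leave them five minutes in the fivefold buffer, and wash again at normal strength. Now fix, for fifteen minutes in 4% paraformaldehyde. Rinse in PBS, block for half an hour in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 molar glycine, and stain for Myc and TGN46.

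Will it work for you? The evidence is only qualitative, and success varies between labs, so check. Carry along unextracted cells, untransfected cells and cells expressing plain GFP. If GFP stays in the cytoplasm, extract harder. If cells float off or the Golgi warps, be gentler. If control Rab12 washes away, replace the salty buffer with normal buffer.

Once your controls show a Golgi pool, ask whether the knockdown weakens it while TGN46 stays intact. That would support your candidate. Just remember that you are comparing what survives extraction, which cannot tell you the percentage bound in life.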